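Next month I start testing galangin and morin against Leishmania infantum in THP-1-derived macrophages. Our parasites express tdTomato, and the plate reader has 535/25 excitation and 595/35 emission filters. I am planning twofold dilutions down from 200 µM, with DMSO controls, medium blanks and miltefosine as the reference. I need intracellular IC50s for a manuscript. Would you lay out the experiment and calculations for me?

Build the experiment around counting stained amastigotes. Although these flavonol aglycones fluoresce mainly green, they can add background through your red filters at tens of micromolar. Washing and blank subtraction may not remove it. The light looks like surviving parasites and can erase a real dose response.

1. Infect and treat chamber slides alongside your plates, covering every dose and control.
2. Choose the endpoint beforehand from an untreated time course. A 48-hour treatment is reasonable, but signal can fade after the second day of infection.
3. Include uninfected macrophages at every concentration and read them after washing, since medium blanks miss retained compound. Flag any dose where their background exceeds DMSO variation or infected wells get brighter as dose increases.
4. For unflagged doses, correct for background and calculate inhibition as 100 × (1 − treated signal/DMSO signal). Fit a fluorescence IC50 only if those doses bracket 50%. Otherwise, report just their inhibition values.
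5. Fix the slides, stain with Giemsa or Diff-Quik, and count amastigotes in 200–500 macrophages per culture under oil immersion.
6. Multiply the percentage of infected macrophages by mean amastigotes per infected macrophage. Convert this index to inhibition with 100 × (1 − treated index/DMSO index), then fit by nonlinear regression. These are the IC50s for your manuscript.
7. Confirm that counts and fluorescence agree for miltefosine. This shows that the reporter works, but cannot rule out flavonol interference.
8. Measure macrophage toxicity over the same exposure and report CC50/IC50. A value around 1 or lower means parasite loss may reflect host damage.

The evidence covers few conditions, so let step 3 set your concentration limits. Spectral overlap from cell-associated compound is the likely cause, but remains a hypothesis. Subtracting dose-matched cell blanks might help, though you should trust that correction only once it agrees with your counts. A clean promastigote curve would not validate the macrophage assay.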